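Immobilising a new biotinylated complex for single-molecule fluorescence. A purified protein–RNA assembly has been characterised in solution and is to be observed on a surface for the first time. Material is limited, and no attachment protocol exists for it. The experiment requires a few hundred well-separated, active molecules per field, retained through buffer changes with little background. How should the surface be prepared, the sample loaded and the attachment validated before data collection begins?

I would use a PEG-passivated coverslip with sparse biotin-PEG and NeutrAvidin, then titrate the complex upwards while watching it land.

Clean the glass with KOH or plasma, aminosilanise it, and couple NHS-activated 5 kDa mPEG containing 1–2% biotin-PEG in fresh 0.1 M bicarbonate, pH 8.5, for three hours or overnight. Build channels of about 10 µL and check that they are dark. Incubate with 0.2 mg/mL NeutrAvidin for five minutes and rinse thoroughly. Being nearly neutral, it should make capture less dependent on salt than avidin or native streptavidin would.

Use a buffer in which the complex is known to be active, adding RNase inhibitor and 0.1 mg/mL RNase-free BSA. Dilute to 20–50 pM in low-binding tubes immediately before loading, since assemblies can dissociate when dilute. Allow two to five minutes, raising the concentration threefold as needed, and wash at about 0.1 spots per µm². Image with Trolox and an oxygen scavenger checked for nuclease activity.

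Rehearse with a labelled, biotinylated oligonucleotide to save material, then validate the complex:

- Omit NeutrAvidin in one channel and block it with free biotin in another. Both should show at least tenfold fewer spots.
- Check that intensities and bleaching steps match the expected number of labels.
- Count spots after several washes and over the intended experiment duration, using minimal illumination to separate loss from bleaching.
- Confirm that protein and RNA are both present, ideally by tethering through one and detecting the other.
- Add a known substrate or partner, record the responding fraction and compare the kinetics with solution values.

If sticking is nonspecific, add a second PEGylation round or a ten-minute block with 0.2% Tween-20. If little binds, remove residual free biotin before trying a longer linker. If the complex falls apart, tether the RNA and supply unlabelled protein above its dissociation constant. If it stays intact but inactive, move the biotin or encapsulate the complex in biotinylated vesicles, accepting more difficult buffer exchange.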